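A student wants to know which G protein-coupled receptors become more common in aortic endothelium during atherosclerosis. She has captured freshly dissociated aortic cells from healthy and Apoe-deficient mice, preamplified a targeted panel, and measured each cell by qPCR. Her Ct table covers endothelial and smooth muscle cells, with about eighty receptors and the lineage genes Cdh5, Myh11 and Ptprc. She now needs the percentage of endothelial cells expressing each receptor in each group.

**1. Which cells belong in the denominator?**

Choosing only Myh11-negative cells could leave none, because preamplification can reveal weak Myh11 throughout aortic endothelium. Evidence for this is limited, so she should plot Myh11 Ct in her Cdh5-positive cells beside smooth muscle. If the signal is widespread but clearly weaker, she can start with cutoff = (candidate median Ct + smooth muscle median Ct)/2, provided it falls in the gap. She keeps Cdh5-positive, Ptprc-negative cells with a higher Myh11 Ct or no signal, and flags overlapping cells.

**2. How can she confirm their identity?**

They should generally express Gpr116 and Eltd1, with little or none of the smooth muscle genes Lgr6 and Mrgprf. Strong expression of both pairs suggests a doublet.

**3. What could create a false disease effect?**

Atherosclerosis lowers endothelial Cdh5 and Gpr116 and smooth muscle Myh11 and Lgr6, so one filter may treat the groups differently. She should check thresholds and losses in each group, recalculate percentages with the cutoff moved one or two cycles, and distrust receptors that track residual Myh11.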